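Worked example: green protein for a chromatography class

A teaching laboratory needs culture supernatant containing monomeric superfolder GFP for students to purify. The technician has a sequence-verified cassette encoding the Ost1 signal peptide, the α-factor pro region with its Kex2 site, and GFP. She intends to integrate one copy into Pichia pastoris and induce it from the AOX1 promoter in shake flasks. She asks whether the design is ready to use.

Match the leader to the host first. Here that means keeping the cassette and going ahead as planned.

This design causes trouble in wild-type Saccharomyces cerevisiae. The pro region's chief service to superfolder GFP is rescuing entry into the endoplasmic reticulum (ER) behind a posttranslational signal, and the cotranslational Ost1 signal needs no such help. In that species, the hybrid accelerates ER export yet suffers heavier Vps10-dependent loss to the vacuole, so Ost1 alone gives more product.

The technician, however, is using Pichia, where negligible amounts of this GFP reach the vacuole. The hybrid leaves little inside the cells, and either Ost1 design can be expected to outperform the complete α-factor leader. Recloning would address a loss that she does not face. The ordinary procedure applies.

1. Transform the cells, confirm single-copy integrants, and induce them with methanol under the conditions planned for the class.
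2. Immunoblot matched portions of medium and cell extract. Most of the GFP should be outside. Experience with these leaders is not uniform across laboratories, so confirm this in a small culture before preparing the full batch.
3. Compare the secreted band with the size expected for mature GFP. A larger product suggests incomplete leader removal, and mass spectrometry can reveal extensions too small to see on a gel.
4. If yield disappoints, examine the cells before changing the construct. Diffuse cytosolic fluorescence points to failed translocation. Fluorescence within FM 4-64-stained vacuoles would point to diversion, and without it there is no reason to modify Vps10.
5. Once yield and size are satisfactory, scale up and harvest.

This approval covers superfolder GFP only. If next year's class purifies an enzyme or a different fluorescent protein, test Ost1 alone, the hybrid and the complete α-factor leader together, scoring both the amount secreted and its processing.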